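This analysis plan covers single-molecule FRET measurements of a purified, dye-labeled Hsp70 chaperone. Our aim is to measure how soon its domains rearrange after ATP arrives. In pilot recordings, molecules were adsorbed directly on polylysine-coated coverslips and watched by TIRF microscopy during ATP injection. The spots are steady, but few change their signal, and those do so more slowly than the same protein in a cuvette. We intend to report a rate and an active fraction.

**Attachment comes first.** Fitting the pilot traces could count restrained molecules as slow or dead. Polylysine may hinder domain motion and bind ATP, so we will loosen the attachment before considering a higher dose.

**We will collect new traces.** Protein will be held by a single flexible biotin tether on PEG-passivated glass. We will record a baseline and then inject ATP at a concentration that works in solution.

**Averaging will recover the signal.** We will accept some wobble or loss of spots and locate molecules in every frame. For each, we will calculate apparent FRET efficiency as A/(A + D), where A and D are background-corrected acceptor and donor intensities. Traces will be averaged at equal times after ATP arrival, including those that never respond. We will fit the rate to this average and count responders separately.

**We will test the explanation.** The concern comes from AFM of P2X4, and its mechanism is unsettled. We will therefore compare both coverslip types with matched pH and ATP delivery, run a buffer-only injection, and check the rate against the solution value.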